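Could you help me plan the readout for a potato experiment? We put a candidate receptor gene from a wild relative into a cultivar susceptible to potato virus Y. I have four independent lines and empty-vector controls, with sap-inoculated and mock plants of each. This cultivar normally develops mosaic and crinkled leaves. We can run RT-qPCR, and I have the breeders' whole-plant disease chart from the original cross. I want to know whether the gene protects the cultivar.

The customary test is to apply the breeders' chart and look for nearly healthy plants, but that lets the most stubborn symptom decide the verdict. A lone gene may reduce virus tenfold and clear one symptom while leaving another almost untouched.

Give mosaic and crinkling their own scores, from 1 for absent to 5 for severe throughout, and never merge them. Score about ten coded plants per line against their own mocks on several dates, following disease progress in the controls. For each symptom, compare each line with the empty-vector plants by a Mann–Whitney test, correcting for multiple comparisons.

Measure viral RNA in young leaves, and divide control load by line load to obtain the fold reduction. Call the gene protective if independent lines reproducibly have less virus and at least one reduced symptom. Describe whatever persists as incomplete protection.

The evidence for symptoms separating this way comes from one gene in another host with another virus. Check which symptom, if either, follows load in your potatoes, and name it in advance for the repeat.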